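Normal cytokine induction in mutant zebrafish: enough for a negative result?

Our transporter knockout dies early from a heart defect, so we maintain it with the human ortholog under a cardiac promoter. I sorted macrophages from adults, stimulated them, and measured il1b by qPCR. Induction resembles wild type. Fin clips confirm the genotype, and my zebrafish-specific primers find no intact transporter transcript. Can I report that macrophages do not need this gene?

You first need to show that those macrophages lack the human transporter too. A tissue-specific promoter can be active outside its intended tissue. In gut-corrected Cftr knockout mice, for example, macrophages express the human CFTR meant for the intestine. Your line may or may not do likewise, but neither fin clips nor zebrafish-specific primers would tell you.

1. Prepare DNase-treated RNA from sorted macrophages.
2. Run one RT-qPCR assay for the disrupted fish region and another for the human transcript. Include wild-type macrophages, human cells expressing the transporter, and reactions without reverse transcriptase.
3. Check protein with an antibody that recognizes both species, if one exists.

If the human product is present, it could be hiding a defect, although expression alone does not prove rescue. Adding fish would only repeat the same ambiguous comparison. Move to animals without the rescue construct, using macrophage-directed deletion to avoid the heart defect, and measure how complete the deletion is. Normal induction in verified deficient cells would support your negative result.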